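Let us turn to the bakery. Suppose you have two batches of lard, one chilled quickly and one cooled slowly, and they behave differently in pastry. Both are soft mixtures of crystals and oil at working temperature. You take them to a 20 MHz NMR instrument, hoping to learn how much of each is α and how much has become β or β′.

Give each phase one curve, and leftover β/β′ signal can become imaginary α, even reversing which form dominates. So follow 100 µs of free induction decay with CPMG echoes, and fit families of curves by non-negative least squares. Confine α Gaussians, exp[−½(t/T)²], to 11–13 µs. Give β/β′ both sincs (0.145–0.190 rad/µs, Gaussian damping around 0.063 µs⁻¹) and fast exponentials (17–45 µs). Add semisolid exponentials from 50 µs to 2 ms, and liquid ones onward to 1.2 s. Each class's amplitude share estimates its fraction. These ranges rest on one cocoa butter, so check your lard by diffraction.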